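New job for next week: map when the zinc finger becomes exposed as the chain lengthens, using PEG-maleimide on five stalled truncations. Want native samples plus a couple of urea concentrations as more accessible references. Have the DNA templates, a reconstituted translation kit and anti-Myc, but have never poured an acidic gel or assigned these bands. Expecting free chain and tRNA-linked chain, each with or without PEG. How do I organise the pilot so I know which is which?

Assign the bands with RNase A, using just your longest truncation.

1. Pellet the complexes through sucrose to remove the kit's reductant, and resuspend near pH 7 with magnesium.
2. Treat native and 6 M urea samples with or without 1 mM 5 kDa PEG-maleimide for 30 minutes, then quench with 20 mM DTT.
3. Digest half of each with RNase A (0.1 mg/mL, 15 minutes, 37 °C), diluting the urea first.
4. Run all eight, plus a no-template control, on precast Bis-Tris with MES buffer, which preserves the tRNA linkage without any pouring. Don't boil.

RNase-sensitive bands are tRNA-linked, about 20 kDa above free chain. Intermediate urea concentrations can make them run faster without any cleavage, so give each concentration you add its own no-PEG and RNase lanes. Digested no-PEG samples should run level. Each PEG adds roughly 10 to 15 apparent kDa, so several cysteines can give an overlapping ladder. Zinc binding also protects cysteines, so keep zinc constant.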